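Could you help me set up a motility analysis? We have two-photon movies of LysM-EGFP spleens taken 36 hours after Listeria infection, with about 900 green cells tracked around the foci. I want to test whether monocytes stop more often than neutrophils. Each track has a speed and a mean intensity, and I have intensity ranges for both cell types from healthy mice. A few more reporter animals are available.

Settle the identity of those tracks first. By this stage, expect neutrophils and inflammatory monocytes to have largely overlapping EGFP levels. Your healthy ranges would produce two mixed groups, and any difference in stopping could not be assigned to cell type.

Use some spare mice for flow cytometry, comparing uninfected spleens with spleens at your dose and 36 hours on the same settings. This matters because the timing of convergence is poorly defined. Ignore EGFP while splitting CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes.

Then, for each mouse, normalize both EGFP histograms to a total of one on shared bins and sum the binwise minima. Half that overlap is the lowest achievable misclassification rate for equally abundant subsets. Confirm that the healthy samples separate.

If infected samples overlap substantially, report stopping in your existing movies for myelomonocytic cells as a whole. To compare subsets, record new movies with a second label, such as a red neutrophil reporter, verified against surface markers in infected spleen. Then compare stopping within each mouse.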